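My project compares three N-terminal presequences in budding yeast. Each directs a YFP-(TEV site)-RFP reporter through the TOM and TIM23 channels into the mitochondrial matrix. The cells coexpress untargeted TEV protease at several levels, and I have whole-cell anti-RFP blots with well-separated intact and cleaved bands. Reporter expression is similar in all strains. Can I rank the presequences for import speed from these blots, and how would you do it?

Yes, your blots are suitable. They become misleading when protease can follow the reporter into the organelle, as probably happens in peroxisomes, which import folded proteins with bound partners. There you would have to image where the fragment severed from the tag ends up. Your reporter passes through TOM and TIM23, so it must unfold and would shed any bound TEV. You can reasonably treat import as the end of cleavage.

1. Grow the strains under identical conditions, because mitochondrial import depends on metabolic state. Keep reporter expression matched.
2. Cover about a hundredfold range of protease and include a strain with none. That lane identifies any breakdown unrelated to TEV. Confirm in the same strain that each reporter reaches mitochondria.
3. Lyse rapidly under denaturing conditions. To check for cutting in the extract, mix reporter-only cells with protease-only cells just before lysis. No TEV product should appear.
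4. Quantify the bands within the detector's linear range. Removal of the presequence causes a small size shift, which you should not count as TEV cleavage.
5. Calculate the cleaved fraction, c = cleaved/(cleaved + intact). Compare presequences at a shared protease level where c is well away from both zero and one.
6. Apply c = k_cut/(k_cut + k_import), which rearranges to k_import/k_cut = (1 − c)/c. With the same site and protease level, k_cut should be similar across strains, so the largest value marks the fastest presequence.
7. Repeat with independent cultures, and check that the order holds at a second protease level.

Regard the numbers as relative estimates, since unequal stability of the intact and cleaved species can bias them. If two presequences give equal cleavage within the responsive range, you can read that as similar import speed. Confirm your favorite on the protein you eventually want to deliver.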